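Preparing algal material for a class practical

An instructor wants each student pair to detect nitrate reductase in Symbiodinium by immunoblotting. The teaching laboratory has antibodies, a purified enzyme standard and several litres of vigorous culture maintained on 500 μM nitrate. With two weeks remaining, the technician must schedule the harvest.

Harvesting the stock directly risks a classroom of empty lanes. During sustained growth on abundant nitrate, these algae may show little enzyme despite sound technique and continuing assimilation. Strong accumulation follows the return of nitrate to starved cells. Therefore, withhold all nitrogen for four days, then restore 500 μM nitrate in ammonium-free medium, lit at around 150 μmol photons per square metre per second. Prepare extracts promptly at three and six hours. Since strains may differ, rehearse once and choose the time giving the clearest increase over starved cells.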